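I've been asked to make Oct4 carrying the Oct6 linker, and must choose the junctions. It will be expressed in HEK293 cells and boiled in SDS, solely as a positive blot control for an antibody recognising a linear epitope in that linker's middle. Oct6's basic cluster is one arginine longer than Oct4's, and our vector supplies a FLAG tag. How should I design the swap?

I'll be cutting beside a functional motif, where one edit can damage two things and make the intended target seem too important. Alanines meant only to prevent phosphorylation can likewise weaken a neighbouring binding site, probably by removing flanking contacts.

If I count back from the homeodomain and exchange equal lengths, Oct6's first cluster arginine will travel with the linker. In reprogramming, that residue apparently separates a partly active chimera from a dead one.

But it can only mislead me if I interpret the protein's activity. This protein will be denatured, and either boundary includes the complete central epitope. Even an inactive chimera will show whether the antibody detects its target. I'll use the usual equal-length exchange and make just the one construct.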